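Can a binding site be present and still go unused? The protein Bcl-xL inhibits a calcium channel in membranes. Cut off its membrane anchor to ease purification and it stays folded, yet can stop inhibiting, possibly because the anchor positions it.

Similarly, a floppy protein fragment that grips its partner at two sites can lose much of its weaker grip after being unfolded during purification. Both sites remain, but the local structure aligning them possibly never recovers. In each case, something outside the binding site seems to decide whether it works.

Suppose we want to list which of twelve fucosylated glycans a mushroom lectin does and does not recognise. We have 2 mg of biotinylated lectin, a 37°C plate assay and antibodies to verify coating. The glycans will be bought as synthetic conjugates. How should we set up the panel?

These targets will also be tested outside their natural setting, where lost support can hide an interaction. The carrier and spacer may position a glycan as the anchor may position Bcl-xL, so the list could come out too short. Antibody staining, like correct folding, offers false comfort: it cannot show that the lectin reaches the glycan. Here, though, no purchased form is the intact one, and a glycan can bind on one carrier and fail on another.

1. Order every glycan on both polyacrylamide and human serum albumin.
2. Coat at about 10 µg/ml, titrate the lectin and subtract each glycan-free carrier's signal.
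3. Run at 4°C as well as 37°C.
4. Check against phenotyped secretor and nonsecretor saliva.
5. Report non-binding only when both carriers fail at both temperatures, controls work and saliva does not contradict them.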